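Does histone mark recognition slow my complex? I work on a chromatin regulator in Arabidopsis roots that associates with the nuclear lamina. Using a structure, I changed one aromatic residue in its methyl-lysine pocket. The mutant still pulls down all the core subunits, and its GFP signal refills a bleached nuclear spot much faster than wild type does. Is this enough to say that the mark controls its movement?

Best answer: Not yet, because a mutant can assemble normally and still lose a slow partner, which also speeds recovery. Purify both complexes through the same tagged subunit, blot for the endogenous lamina partner, and compare partner per recovered complex across replicates. If that ratio falls, you cannot credit the mark. Choose another pocket mutant that retains the partner, and confirm directly that your own construct has lost mark binding and the function that depends on it. Otherwise, normal recovery from the replacement might only mean that its pocket still works.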